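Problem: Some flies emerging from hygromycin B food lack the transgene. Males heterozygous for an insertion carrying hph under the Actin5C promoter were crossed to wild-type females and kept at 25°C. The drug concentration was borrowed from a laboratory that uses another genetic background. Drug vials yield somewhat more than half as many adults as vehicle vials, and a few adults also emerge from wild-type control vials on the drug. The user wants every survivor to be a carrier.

Raise the dose by ordinary titration. When Hsp70 drives hph, basal expression can be too weak to protect carriers, and repeated 37°C heat shocks may be needed before a stringent dose is usable. This cassette uses Actin5C, which is constitutive, so heat shock should offer no benefit. Stay at 25°C and test the cross and your own wild type on vehicle and increasing concentrations, with four vials each. Adopt the lowest concentration that kills all wild type while the cross retains about half its vehicle yield. Confirm the survivors by PCR.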